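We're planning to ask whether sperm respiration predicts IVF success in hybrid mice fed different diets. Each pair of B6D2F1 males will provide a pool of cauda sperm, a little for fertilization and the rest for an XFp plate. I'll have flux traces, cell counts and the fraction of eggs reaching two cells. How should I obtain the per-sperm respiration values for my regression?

Your predictor depends on how many sperm the sensor actually reads. Load about 8 × 10⁶ per 200 µl well with no adhesive. They give steady respiration and acidification, and oxygen is fully replenished between readings despite the crowding.

Take the mean of cycles three to six. After the run, mix each well, count 10 µl and divide that mean by (sperm per µl × 2 µl), the number in the measuring chamber. Dividing by the number loaded would understate an even suspension's rate about a hundredfold and ignore losses during preparation.

Before that mixing, record any settling in every well. Even dispersion hasn't been demonstrated, and cells collecting under the sensor would raise the apparent rate. If pools settle differently, your slope could reflect settling as well as metabolism, however steady the traces look.

Pilot eight untreated cycles followed by rotenone and antimycin A, each at 1 µM. You need complete raw oxygen recovery every cycle, flat rates from the third and lower consumption after inhibition. With those confirmed and no visible settling, use the chamber-normalized values in your regression and state the dispersion assumption.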